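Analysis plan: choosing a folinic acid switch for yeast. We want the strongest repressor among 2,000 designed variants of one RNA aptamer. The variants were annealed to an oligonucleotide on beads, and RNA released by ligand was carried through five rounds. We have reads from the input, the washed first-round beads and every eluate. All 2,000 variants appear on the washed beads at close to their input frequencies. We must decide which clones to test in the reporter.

A hasty report would be wrong to say that this selection excluded strong switches at loading. That happens in Capture-SELEX when aptamers fold up their own docking sequence and wash off the beads, and it justifies a parallel selection on a ligand column when maximum regulation matters. Here every variant loaded in proportion to its input, so there is no excluded group to recover. We will clone the enriched pool as usual, measure about 100 clones, rank them by normalised expression without ligand divided by expression with ligand, and retransform the leaders.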